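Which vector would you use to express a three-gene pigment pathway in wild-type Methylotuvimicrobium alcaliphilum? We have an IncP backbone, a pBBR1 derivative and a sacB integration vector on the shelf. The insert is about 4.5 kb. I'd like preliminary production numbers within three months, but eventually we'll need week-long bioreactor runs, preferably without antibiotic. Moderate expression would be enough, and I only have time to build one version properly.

I'd use the sacB vector to integrate the pathway. One chromosomal copy should give moderate expression and stay put through week-long runs without antibiotic, and three months is realistic.

- Build one operon with about 1 kb homology arms for a neutral site. Use a moderate constitutive promoter, since very strong expression favours nonproducers.
- Deliver it by conjugation on reduced-salt, lower-pH mating medium that E. coli tolerates. Allow four to five weeks.
- Take preliminary numbers from single crossovers while you counterselect on sucrose, then check both junctions by PCR, as many colonies will revert to wild type.
- Include an empty host control, because native pigments can confuse the assay.

IncP is the fallback if integration stalls, though it may be lost without selection. It can also establish poorly in the wild type, probably through competition with the native plasmid, so consider a cured recipient if transconjugants are scarce. I'd skip pBBR1, which is less proven in this host.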